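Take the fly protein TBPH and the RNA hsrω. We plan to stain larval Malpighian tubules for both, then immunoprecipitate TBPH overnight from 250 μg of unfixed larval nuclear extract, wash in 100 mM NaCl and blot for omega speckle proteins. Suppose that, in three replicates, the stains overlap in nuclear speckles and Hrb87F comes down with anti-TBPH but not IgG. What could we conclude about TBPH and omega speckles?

I'll follow TBPH from the nucleus to each readout. In the tubules, fixation holds the protein and hsrω roughly where they were in life. Some soluble TBPH may wash away during permeabilisation, making the speckle share look larger, but that would not place it at hsrω foci. Could diffuse nuclear TBPH overlap them by chance? These large polytene nuclei confine many RNA-binding proteins to the spaces between chromosomes, but that would give broad overlap, whereas matching discrete speckles indicate local enrichment.

In the extract, some TBPH stays behind with the chromatin pellet, while the rest is diluted among RNAs and proteins from many larval tissues. Overnight, without crosslinking, it could release one RNA and bind another, including hsrω already carrying Hrb87F. The IgG control would not reveal this, and I would take it seriously if the pull-down stood alone. To overturn the conclusion, however, the association would have to arise only after lysis, and the staining shows the two together in cells that were never lysed. Exchange could alter the band's strength, but it cannot explain the images.

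On the beads, a 100 mM NaCl wash leaves ribonucleoprotein particles largely intact. Hrb87F could therefore reach the blot by touching TBPH, through another protein, or by sharing an RNA with it. That RNA need not be hsrω, since both proteins bind many transcripts. Such bridging is quite likely, but it limits only claims about direct contact, because being held together by RNA is a normal way to belong to a speckle.

I would conclude that a fraction of TBPH localises to omega speckles in Malpighian tubules and that TBPH is recovered in complexes with the speckle protein Hrb87F, which together support calling it an omega speckle-associated protein. The results would not show that it binds hsrω or Hrb87F directly, or that speckles need it to form.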